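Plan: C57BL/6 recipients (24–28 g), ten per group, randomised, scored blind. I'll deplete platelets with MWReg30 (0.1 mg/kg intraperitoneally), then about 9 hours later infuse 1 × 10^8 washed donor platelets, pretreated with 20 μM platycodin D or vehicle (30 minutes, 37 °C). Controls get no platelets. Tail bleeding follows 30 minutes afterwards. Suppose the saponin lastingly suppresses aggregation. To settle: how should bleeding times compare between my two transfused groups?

Let's start with what a depletion and rescue experiment relies on: the incoming platelets must escape whatever removed the originals. The cleanest versions use donor platelets that the antibody cannot recognise. Ours presumably carry ordinary mouse CD41, so leftover MWReg30 could clear them or block their integrin, making both groups bleed alike.

How much would be left? We give about 2.6 micrograms per mouse, roughly 10^13 molecules. The recipient has roughly 1.5 to 2 billion platelets, each with approaching 100,000 binding sites, so targets outnumber antibody by around tenfold. Over nine hours, most of it should bind and be cleared with those platelets. To erase our comparison, the remainder would have to disable most of the transfusion within about half an hour. That is plausible after a saturating dose, but unlikely after this one, and modest losses would affect both groups.

Next, are we giving enough platelets to see a rescue? Putting 10^8 into roughly 2 mL of blood adds at most about 50,000 per microlitre, or 5% of normal. That is small, but mouse haemostasis improves steeply at very low counts, so it should help well-depleted animals. Shallow depletion would narrow the gap, which our no-platelet controls and a platelet count will reveal.

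We should also remember that saponins can permeabilise cholesterol-containing membranes. Substantial damage would lengthen bleeding too, so it would affect the explanation more than the direction. Counting after treatment and infusing equal numbers of intact, washed platelets addresses most of that concern.

Given lasting suppression of aggregation, we should see longer bleeding times with platycodin D-treated platelets than with vehicle-treated ones. Vehicle platelets should shorten bleeding relative to no transfusion, though perhaps not to normal, while the treated group should lie closer to the no-platelet controls.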